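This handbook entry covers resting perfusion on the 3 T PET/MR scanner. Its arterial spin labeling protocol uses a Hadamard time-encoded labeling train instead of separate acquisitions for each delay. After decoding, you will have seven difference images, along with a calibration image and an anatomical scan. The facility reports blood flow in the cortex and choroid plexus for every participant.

1. Resample gray matter, white matter and cerebrospinal fluid (CSF) fractions onto the decoded images. Labeled water enters CSF however the label is encoded.

2. Fit a Buxton model plus an arterial component, using each block's timing, and subtract that component. This reduces contamination from large vessels.

3. For every decoded image, solve ΔM = Pm by least squares over 5×5 patches. Each row of P holds one voxel's three fractions, and m holds the pure signals. Keeping the CSF column matters most, because the customary two-column fit raises cortical signal by around 10% and plexus signal by around 30%.

4. Confirm that the plexus is segmented as gray matter, since its flow comes from that coefficient. Then fit the gray coefficients across delays.

5. Do not interpret the CSF coefficient as water exchange. It retains arterial signal and is unstable where fluid is scarce.

6. Repeat without CSF and map the change, which should concentrate around ventricles and sulci. The expected sizes depend on timing and rest on limited evidence.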